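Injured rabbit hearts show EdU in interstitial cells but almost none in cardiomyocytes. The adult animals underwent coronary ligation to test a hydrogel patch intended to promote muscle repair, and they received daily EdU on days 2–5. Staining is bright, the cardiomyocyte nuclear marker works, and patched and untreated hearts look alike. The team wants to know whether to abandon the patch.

Suspect the dosing dates first. Interstitial labeling confirms delivery, but EdU misses cells that replicate days later. In adult male FVB/NJ mice, cardiomyocyte labeling peaks around days 12–15, at only about 0.5% in the border and 2% in the infarct, and first-week values are roughly tenfold lower or worse. That timing is tentative and may not transfer to rabbits. Pilot staggered four-day windows across three weeks in both groups, keeping dose and harvest delay fixed. Count thousands of cardiomyocyte nuclei per zone, and compare the time courses before judging the patch.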